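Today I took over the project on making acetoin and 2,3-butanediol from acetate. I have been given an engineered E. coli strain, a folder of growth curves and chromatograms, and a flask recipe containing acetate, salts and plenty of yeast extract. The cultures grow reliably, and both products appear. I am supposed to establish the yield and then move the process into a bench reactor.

Good growth tells me little, since the extract could be supplying nearly all the diol. I will run flasks without acetate, but that only diagnoses the trouble. To get real conversion, I have to replace the medium.

I will start with well-buffered mineral medium, trace metals, 5 g/L acetate and 0.88 g/L aspartate. Asparagine would also do, whereas glutamate or succinate would be poor choices. My vitamins, in mg/L, will be thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. They may seem dispensable in flasks, but omitting them could cost half my reactor yield.

I also want to compare our host with a derivative lacking ldhA and adhE, since those deletions can help even in air. I will inoculate washed cells at OD600 0.5 and grow them at 30°C.

Next I will vary aspartate, including zero, with and without acetate at every dose. I want the lowest dose that preserves net production, remembering that halving it can almost stop growth. Starting at 2 g/L acetate might avoid supplements, but would leave little product to measure.

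Summing both products, I will calculate net yield as (diols with acetate − diols without) / acetate consumed. Doubling aspartate should raise only the background, and production should continue once aspartate is gone.

For the reactor, I will passage twice in production medium, transfer during exponential growth, hold pH near 7 and pulse acetate alone back to 4 g/L. Aspartate goes in once, and I will avoid substrate-limited continuous culture. I expect roughly 0.05 g/g in flasks and a little under 0.1 in reactors, against a ceiling of 0.37.

The evidence is thin, covers only E. coli W derivatives and lacks isotope tracing. Aspartate's role is unexplained and depends on the strain, so my own controls must decide.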